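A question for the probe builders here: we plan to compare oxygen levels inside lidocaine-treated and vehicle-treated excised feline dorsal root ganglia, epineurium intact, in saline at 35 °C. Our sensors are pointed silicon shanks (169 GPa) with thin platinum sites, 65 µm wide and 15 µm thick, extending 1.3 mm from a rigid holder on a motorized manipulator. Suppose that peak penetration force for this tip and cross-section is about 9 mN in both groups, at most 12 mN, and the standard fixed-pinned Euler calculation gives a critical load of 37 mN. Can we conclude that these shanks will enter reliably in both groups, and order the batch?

The apparent safety factor is 37/12, or about three. It holds if the force estimate covers both groups, the base is clamped, and the tip cannot move sideways before puncture. The stated forces cover any lidocaine effect, and the holder is rigid. Crushing is no concern, since 12 mN over the cross-section is only about 12 MPa. Nothing stated, however, establishes that the tip is pinned.

An excised ganglion is rounded, wet and compliant beneath a tough sheath. The tip can skate on the epineurium, or catch and then move sideways with the tissue as it shears or rolls. In the limit of no lateral restraint, the shank is fixed-free, and the effective length factor rises from 0.7 to 2. The critical load falls to 37 × (0.7/2)², or 4.5 mN, half the typical penetration force.

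A pointed tip seated in a dimple will have some restraint, so the real value lies between these limits. The lateral stiffness needed is of the order of load divided by length, 12 mN over 1.3 mm, or roughly 10 N/m. A guessed tissue modulus of 10 to 100 kPa acting over a 50 µm contact gives only about 0.5 to 5 N/m. A taut sheath could supply more and a loosely held ganglion less, so adequate restraint cannot be assumed.

Geometry can remove this dependence, because critical load scales with thickness cubed. At the same length and width, a 30 µm shank carries about 36 mN even with a free tip, although its penetration force may also rise.

Buckling before puncture is therefore a real risk in both groups, and the batch should not be ordered on this calculation. The better course is to thicken the design to about 30 µm and confirm entry with a few samples in intact ganglia, mounted as in the experiment, before placing the full order.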